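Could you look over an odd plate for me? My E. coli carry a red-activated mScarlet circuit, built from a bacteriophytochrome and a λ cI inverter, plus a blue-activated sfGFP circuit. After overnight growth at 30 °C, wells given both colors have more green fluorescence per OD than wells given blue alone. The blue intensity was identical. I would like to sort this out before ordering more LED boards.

Most people would first look for red light stimulating the blue sensor, since extra mScarlet burden should lower GFP. But your blue-only wells contain the most cI, which can suppress a circuit with no designed cI target. Red light may simply relieve that suppression.

List the expected cI level for each treatment, then repeat both treatments with the red sensor lacking its inverter. Divide background-corrected GFP/OD under both colors by that under blue alone. A ratio above one that falls to one without the inverter implicates the inverter. Evidence for this effect is narrow, and the control changes burden too, so leave the mechanism open.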